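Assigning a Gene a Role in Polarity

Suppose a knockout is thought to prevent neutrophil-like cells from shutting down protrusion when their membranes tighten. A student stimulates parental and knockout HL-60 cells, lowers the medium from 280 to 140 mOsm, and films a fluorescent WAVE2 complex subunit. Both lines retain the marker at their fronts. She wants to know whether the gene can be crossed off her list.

A gene's role in sensing tension can be judged only if tension has changed. Stimulated HL-60 cells generally absorb a halving of osmolarity with polarity intact and no detectable tightening. Quartering it overwhelms this capacity, roughly doubling tension and displacing WAVE2 from the membrane. Her negative result therefore cannot exclude the gene.

She should first test a range of osmolarities down to 70 mOsm, with chemoattractant unchanged. For each milliliter of medium, a target C requires (280/C − 1) milliliters of water. Using an atomic force microscope, she should record each cell's static tether force before and about five minutes after dilution. Apparent tension scales with the square of this force. The least severe treatment giving a repeatable increase is the one to use for filming.

Both genotypes need baseline measurements, because different starting tensions can converge at 70 mOsm. Any signaling defect also needs confirmation by substrate stretch at normal osmolarity.

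Resistance to moderate dilution rests on limited evidence and is not seen in every laboratory. Readers should verify it in their own lines.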